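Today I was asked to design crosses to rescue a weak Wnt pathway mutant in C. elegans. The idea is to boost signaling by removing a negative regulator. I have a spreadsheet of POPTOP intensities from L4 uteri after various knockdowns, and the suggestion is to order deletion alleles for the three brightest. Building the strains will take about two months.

These numbers come from an array that can brighten as nuclear POP-1 builds up. Even losing the activator LIT-1 raises it two- to threefold, so my brightest candidates might worsen the mutant. Evidence across labs is mixed, so I'll check with a temperature-sensitive lit-1 strain shifted for the last day. Before ordering, I'll image gonadal GFP::POP-1 and count seam cells after maternal RNAi. Excess nuclear POP-1 with fewer than 16 cells per side marks a possible activator, which I'll drop. I'll cross only candidates whose localization and fate both support increased signaling.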